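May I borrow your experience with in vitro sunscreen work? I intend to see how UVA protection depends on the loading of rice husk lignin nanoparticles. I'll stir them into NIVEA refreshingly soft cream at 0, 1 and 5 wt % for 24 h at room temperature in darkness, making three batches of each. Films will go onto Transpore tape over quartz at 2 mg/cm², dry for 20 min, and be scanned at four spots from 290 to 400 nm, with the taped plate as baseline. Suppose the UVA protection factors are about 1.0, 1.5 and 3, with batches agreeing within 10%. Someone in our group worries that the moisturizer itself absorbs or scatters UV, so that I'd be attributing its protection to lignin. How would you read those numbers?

Let's follow the light through the cream first. A moisturizer can absorb UV, and its droplets can scatter it, so your colleague's concern is reasonable. But our baseline is only tape and quartz, which means anything the cream does shows up in the 0% film. That film has had the same stirring and drying, and it reads 1.0. To explain the loaded films, the cream would have to block about a third to two thirds of the UVA. Even allowing 10% variation, it blocks roughly a tenth at most.

Now let's follow a lignin particle. It spends a day among water, oil and emulsifiers, in the dark at room temperature. It may swell or join a clump, but its UV-absorbing aromatic and conjugated groups should survive. We then spread it on tape, and for 20 minutes water evaporates and its neighbours crowd closer, much as they would on skin. The brief scan gives it little chance to bleach, so we are still measuring the absorber we added.

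Could clumping or uneven spreading mislead us? Both let light slip through lignin-poor patches, which generally lowers protection. If we take the logarithm of each factor as a rough effective absorbance, we get 0.18 at 1% and 0.48 at 5%. That is less than a fivefold rise, as we might expect from an uneven film on textured tape. It limits extrapolation, but the steps of 50% and 100% between protection factors are far larger than our batch variation.

We can read the numbers as real, loading-dependent UVA protection from the added lignin, with a negligible contribution from the moisturizer. The films transmit roughly 100%, 67% and 33% of the weighted UVA at 0, 1 and 5 wt %. We would report that as modest in vitro protection, reaching a factor of about 3 at 2 mg/cm².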